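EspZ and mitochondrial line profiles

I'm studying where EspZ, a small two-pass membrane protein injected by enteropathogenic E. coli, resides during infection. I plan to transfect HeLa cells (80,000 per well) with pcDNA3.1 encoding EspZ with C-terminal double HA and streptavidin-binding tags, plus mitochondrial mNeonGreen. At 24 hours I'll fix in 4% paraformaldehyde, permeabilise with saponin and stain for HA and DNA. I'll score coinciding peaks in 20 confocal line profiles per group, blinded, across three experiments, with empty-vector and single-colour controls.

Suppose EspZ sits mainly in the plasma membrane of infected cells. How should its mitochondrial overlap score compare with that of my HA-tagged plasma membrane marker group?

My first thought is that two plasma membrane proteins should give similarly low scores, but that assumes transfected EspZ goes where injected EspZ goes. During infection, a chaperone holds it inside the bacterium, and the type III system delivers it right at the host plasma membrane, where it can insert locally. In this plan there are no bacteria. EspZ is made on host ribosomes, and its two hydrophobic segments are sorted by host machinery.

Could that change the result? To reach the surface by the usual route, it would have to enter the ER and then be exported, and it has not evolved to do either. Small hydrophobic proteins that escape efficient recognition by the signal recognition particle are readily taken up by mitochondria. With 24 hours of strong CMV-driven expression, I would expect this to affect much of the protein, although ER retention is also possible. Empty-vector and single-colour controls would look fine, because the signal would be real EspZ.

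I also wonder about chance overlap in thin HeLa cytoplasm, but the plasma membrane marker gives a reasonable baseline for that.

So I expect EspZ to score higher than the plasma membrane marker, probably with clear mitochondrial peaks, even if it sits mainly in the plasma membrane during infection. That score would describe ectopic EspZ only. To locate the injected protein, I would infect cells with an espZ deletion strain expressing tagged EspZ near native levels, check that the tag preserves function, and repeat the profiles over time alongside a secretion-deficient control.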